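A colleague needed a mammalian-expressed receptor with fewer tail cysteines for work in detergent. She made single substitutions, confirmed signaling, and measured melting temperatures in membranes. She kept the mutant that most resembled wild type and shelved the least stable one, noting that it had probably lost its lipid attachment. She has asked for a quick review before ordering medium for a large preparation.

Most people would also screen membranes and purify only the winner, since it saves preparations. Here it could discard the best construct. A receptor can tolerate losing palmitate while in a bilayer and become very unstable once solubilized. Conversely, a substitution that hurts in membranes may cost almost nothing in detergent. Her favorite could therefore be the one missing its lipid. Support for this behavior is narrow, so her own samples must settle the matter.

She should retrieve every functional mutant and purify a little of each, plus wild type, into the final detergent at matched ligand and cholesteryl hemisuccinate levels. She should then heat them at 40–42 °C, collect aliquots on ice, and choose by the fraction of initial activity remaining after background subtraction.

Her note about lipid attachment needs direct evidence. Tandem mass spectrometry of tryptic or chymotryptic peptides can reveal palmitate as 238.23 Da added to cysteine. She should skip reduction and alkylation, since reductants can cleave the thioester, and keep whichever cysteine proves acylated. The order for medium can wait until then.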